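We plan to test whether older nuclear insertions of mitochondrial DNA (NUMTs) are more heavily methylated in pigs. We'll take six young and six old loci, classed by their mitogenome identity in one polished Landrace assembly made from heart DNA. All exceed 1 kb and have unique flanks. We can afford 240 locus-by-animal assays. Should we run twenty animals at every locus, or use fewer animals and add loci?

**Best answer:** Either design rests on the age labels, and all of those come from one reconstruction of sequences that have a far more numerous lookalike in the cell. When similar reads are pooled, the consensus at the rare locus can drift towards the common sequence. Everything measured afterwards inherits that error, however often you replicate it.

Heart supplies plenty of mitochondrial reads, so the risk is that an old NUMT enters your young group. If methylation does rise with age, that would shrink the contrast, and you might conclude that age is irrelevant. Most loci are likely to be sound, but one mistake is a sixth of the group.

In pig assemblies, an insertion that is really about 90% identical can read as 98%, which cuts its apparent age roughly fivefold. Overwriting by mitochondrial reads is the probable cause, and good flanks don't exclude it.

So spend your first replication on assemblies. Retrieve each candidate by its flanks from several independently built pig genomes, align all copies to a single mitogenome, and tabulate identity as well as presence. Where one copy is several points high, rebuild it from flank-anchored long reads or amplicons and reclassify it. Leave out unverified candidates. Then divide the assays, favouring more corroborated loci, because age varies between loci.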